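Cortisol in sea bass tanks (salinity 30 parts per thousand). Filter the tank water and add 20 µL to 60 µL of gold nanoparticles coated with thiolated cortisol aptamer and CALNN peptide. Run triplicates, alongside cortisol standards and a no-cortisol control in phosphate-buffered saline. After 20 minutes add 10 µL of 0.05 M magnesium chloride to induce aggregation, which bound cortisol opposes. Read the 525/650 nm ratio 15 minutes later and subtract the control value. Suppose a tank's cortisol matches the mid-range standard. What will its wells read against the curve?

Let's follow the 20 µL from the tank. Filtering removes debris and may lose a little cortisol to the membrane, but it passes all the dissolved salts. At 30 parts per thousand, we are carrying roughly 400 mM sodium, 45 mM magnesium and 9 mM calcium.

Could those salts be diluted enough not to matter? The aptamer and CALNN coating gives reasonable protection against sodium, but the assay depends on its sensitivity to magnesium, so we should compare amounts. Our trigger supplies 0.5 µmol, giving 5.6 mM in the final 90 µL. The tank water supplies about 0.9 µmol of magnesium and 0.2 µmol of calcium. During the binding step, our particles therefore already face about 14 mM divalent ions, more than twice the intended trigger. They can begin aggregating while cortisol is still binding.

After the trigger, we have about 18 mM divalent ions in tank wells against 5.6 mM in the standards. Cortisol's partial protection is very unlikely to withstand that threefold challenge. Aggregation lowers absorbance at 525 nm and raises it at 650 nm, and subtracting a PBS control removes none of this salt effect.

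We should expect the tank wells to read far below the mid-range standard, probably below the no-cortisol control, giving a negative corrected ratio and apparently no cortisol. To fix this, we can extract the cortisol on C18, wash away the salts, elute, dry and redissolve in PBS, checking recovery with spiked tank water. Seawater standards alone may just leave every well fully aggregated.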